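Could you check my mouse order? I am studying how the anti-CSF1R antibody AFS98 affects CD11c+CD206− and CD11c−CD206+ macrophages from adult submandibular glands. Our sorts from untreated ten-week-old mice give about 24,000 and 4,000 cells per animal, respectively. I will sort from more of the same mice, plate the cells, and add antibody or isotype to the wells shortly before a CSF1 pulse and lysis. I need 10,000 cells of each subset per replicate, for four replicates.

Divide the cells you need, with a safety margin, by your usual yield for each subset. With a safety factor of 1.5, the CD206+ cells require 10,000 × 1.5 ÷ 4,000 = 3.75 mice, which rounds up to four. The CD11c+ cells require only one. Take the larger number and order sixteen mice for four independent pools.

Untreated yields become a poor guide when AFS98 is injected before the glands are collected. The CD11c+ population then falls sharply, while labs disagree on whether CD206+ cells are relatively spared or also heavily lost. Anyone dosing animals has to budget for losing both and check each in a pilot.

Your cells first meet the antibody in the well, after sorting, so it cannot change how many you recover from a mouse. Your existing yields apply directly, and you need no depletion allowance or depletion pilot. Keep your digestion and gates as they are, split each sorted population between antibody and isotype wells, and go ahead with the order.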